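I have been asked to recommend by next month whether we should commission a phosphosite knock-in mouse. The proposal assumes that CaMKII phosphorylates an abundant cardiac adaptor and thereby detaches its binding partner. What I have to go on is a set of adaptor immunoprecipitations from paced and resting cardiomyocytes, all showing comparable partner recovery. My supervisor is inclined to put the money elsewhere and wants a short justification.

Before advising, I need the partner/adaptor ratio in a CaMKII immunoprecipitate. The present blots describe the adaptor population as a whole, where the expected decrease is only kinase occupancy multiplied by the proportion detached. At an occupancy of a percent or so, we would get these same blots whether the proposal was right or wrong.

I will first check that the adaptor stays on CaMKII through lysis and washing. Then I will scale up to milligrams, precipitate total CaMKII from resting, paced and inhibitor-treated paced cells, and probe for all three proteins, with IgG and inputs beside them.

If pacing reduces partner/adaptor, leaves adaptor/CaMKII alone, and loses its effect under inhibitor, the mouse stays under consideration. If both proteins decline in proportion, that is only reduced binding and gives the premise no support. If I recover no adaptor, I must call the question unresolved.

This reasoning is borrowed from sparse evidence on another kinase. A positive result would neither exclude selective binding to unpartnered adaptor nor prove physiological importance, so I would try the mutant in cells before ordering animals.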